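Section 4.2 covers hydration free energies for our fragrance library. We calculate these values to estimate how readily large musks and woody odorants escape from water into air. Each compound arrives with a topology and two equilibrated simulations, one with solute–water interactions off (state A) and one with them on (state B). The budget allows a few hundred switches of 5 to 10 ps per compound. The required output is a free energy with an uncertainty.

Use enveloping distribution sampling (EDS) with negative s and a moving offset. Under plain linear coupling, water stays inside a large odorant as it appears and is then expelled irreversibly. Steps 3 and 4 supply the feedback that reduces this loss.

1. Leave soft-core Lennard-Jones and electrostatics enabled, because EDS complements their protection against overlaps.

2. Record the mean μ and standard deviation σ of ΔU = U_B − U_A in each end state, using production energy definitions. Confirm that singular overlaps do not dominate, since these statistics determine the whole path.

3. Define E(λ) = (1−λ)μ_A + λμ_B. This gives ΔU a target that travels steadily between its equilibrium values.

4. Define s = αkT/(|μ_A−μ_B| + 2σ_A + 2σ_B), initially with α = −10. The denominator matches the feedback to the compound's energy range. The minus sign makes lingering water provoke stronger coupling, which clears the cavity sooner. Positive s favors whichever state is already lower in energy and can create barriers.

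5. Drive λ at constant speed in both directions under U = −(sβ)⁻¹ ln[(1−λ)exp(−sβU_A) + λexp(−sβ(U_B−E(λ)))], where β = 1/kT. Include the change in E in the work, because it is part of the potential.

6. Tune α in short pilots, comparing mean dissipation, (⟨W_forward⟩ + ⟨W_backward⟩)/2, with a linear control. Too small a magnitude removes the feedback, and too large a magnitude narrows the intermediate distributions excessively.

7. Plot ΔU and nearest solute–water distances against λ to confirm that the gap between directions shrinks. Lengthen the switches if forward and negated backward work distributions hardly meet, because the estimate depends on their overlap.

8. Analyze production work with the Bennett acceptance ratio, then add E(1) to the A-to-B value. The simulated endpoint was shifted down by that amount.

Expect little benefit for the smallest odorants or for changes in charges alone.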